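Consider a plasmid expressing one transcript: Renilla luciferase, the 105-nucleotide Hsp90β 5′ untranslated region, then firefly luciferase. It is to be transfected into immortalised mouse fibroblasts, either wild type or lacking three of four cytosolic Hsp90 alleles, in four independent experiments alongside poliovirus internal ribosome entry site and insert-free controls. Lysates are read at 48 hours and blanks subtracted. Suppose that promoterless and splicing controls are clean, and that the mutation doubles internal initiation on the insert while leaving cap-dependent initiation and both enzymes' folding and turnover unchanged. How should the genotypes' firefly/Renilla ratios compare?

My first question is whether the mutant cells might take up more plasmid or accumulate more reporter RNA. They easily could, and that would change both raw signals. But both enzymes come from the same transcript, so its abundance cancels when I divide firefly by Renilla. To distort the ratio, there would have to be a separate RNA population that makes firefly preferentially, and the clean promoterless and splicing controls argue against the main sources of one.

Hsp90 loss would ordinarily make me worry about luciferase folding, but folding and turnover are unchanged here, as is cap-dependent initiation. Renilla therefore remains a valid measure of the amount of translatable message.

I also wonder about firefly made by ribosomes that read through or reinitiate after Renilla, which blank subtraction wouldn't remove. If that supplied a tenth of the wild-type signal, doubling internal initiation would give a 1.9-fold increase. It would have to supply half to bring the increase down to 1.5-fold. Both processes are inefficient after a long coding sequence, and the insert-free construct gives an approximate measure of this floor. Nothing given suggests that it dominates.

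I expect the mutant's firefly/Renilla ratio to be about twice the wild type's for the Hsp90β construct, whatever the difference in transfection or transcript level. The insert-free ratio should stay low in both genotypes, and the poliovirus ratio will show whether the effect extends to another internal entry site.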